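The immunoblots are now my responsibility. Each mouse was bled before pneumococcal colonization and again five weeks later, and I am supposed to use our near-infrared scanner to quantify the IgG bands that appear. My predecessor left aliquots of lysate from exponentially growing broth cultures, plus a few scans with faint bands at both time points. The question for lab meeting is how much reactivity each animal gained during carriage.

A blot can only reveal antibodies to proteins that I load. In the nose these bacteria grow as biofilms, and carriage sera tend to recognize biofilm lysate more strongly. Turning up the scanner won't recover an antigen that broth cells hardly make.

So each serum needs two lanes. I'll verify with crystal violet that the strain builds a good biofilm, and bring in one that does if it fails. One lane will hold washed adherent cells from a 24-hour static dish, and the other will hold the same strain at an optical density of 0.3–0.5. Lysis and protein loading must match, which I'll verify by BCA and a total-protein stain.

For each lysate, I'll calculate the gain as week-five signal minus prebleed signal, using identical dilutions and unsaturated scans. Both gains go on my slide, and nobody gets labeled a nonresponder from the broth lane alone.

The idea has been examined in few strains, and my cultures also differ in age, so I shouldn't call any extra band biofilm-specific yet.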